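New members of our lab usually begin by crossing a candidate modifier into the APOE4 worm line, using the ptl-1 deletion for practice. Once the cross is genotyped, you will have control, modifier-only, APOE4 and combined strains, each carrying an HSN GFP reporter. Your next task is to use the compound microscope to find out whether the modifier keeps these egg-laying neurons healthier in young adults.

1. Start imaging cohorts on FUdR at mid-to-late L4. This prevents internal larvae from distorting neurons or killing the worst-affected mothers.

2. Photograph 80–100 animals per strain on adult day 3, when bagging rises.

3. Judge the axon between soma and vulva. Soma measurements mislead because ptl-1 deletion alone changes apparent size and brightness.

4. Accept a direct ventral run or an anterior run turning ventrally, since controls show both. Mark extra right angles, atypical 45° segments and anterior hooks as abnormal, because even continuous axons with these shapes track dysfunction across populations.

5. Compare abnormal/scored proportions by chi-squared test. Trace lengths too, as affected axons tend to be longer.

6. Record blebs, beads and missing processes or cells separately and blind, because they appear inconsistently. Dim GFP mimics loss, so check with differential interference contrast.

7. Require each readout to mirror bagging in unsterilized siblings, with modifier-only near control, since path scoring has only one laboratory's support.

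8. Inspect L4 and day 1 animals. Larval defects or displaced somas suggest faulty development. Later onset indicates age-related dysmorphia, without proving cell death.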